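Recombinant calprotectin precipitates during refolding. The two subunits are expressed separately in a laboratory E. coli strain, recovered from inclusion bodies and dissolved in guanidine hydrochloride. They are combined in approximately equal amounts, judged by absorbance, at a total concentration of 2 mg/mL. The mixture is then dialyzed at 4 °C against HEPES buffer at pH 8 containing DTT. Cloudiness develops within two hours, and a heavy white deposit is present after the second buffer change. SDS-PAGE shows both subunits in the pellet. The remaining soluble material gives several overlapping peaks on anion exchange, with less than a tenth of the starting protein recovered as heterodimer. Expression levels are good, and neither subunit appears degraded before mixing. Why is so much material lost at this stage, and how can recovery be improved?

My best bet is that the subunits aggregate before they can pair. At 2 mg/mL, dialysis holds concentrated, partly folded protein at intermediate guanidine concentrations for hours, with the hydrophobic dimer interfaces exposed. I would address these points in order:

- Lower the concentration. Mix the subunits in 6 M guanidine and dilute to 0.2 mg/mL in the same solution before dialysis against 20 mM HEPES, pH 8, with 5 mM DTT.
- Correct the ratio. S100A8 absorbs roughly twice as strongly per milligram as S100A9, so equal absorbance leaves excess S100A9. Use individual extinction coefficients to mix 1:1 by moles, and check on a gel. Homodimers probably explain some of your extra peaks.
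- Ensure complete reduction. Inclusion bodies can contain disulfide-linked protein, so incubate with 10 mM fresh DTT for an hour before mixing, and add fresh DTT at each buffer change.
- Remove contaminants. Nucleic acids distort quantification and promote aggregation, so wash the inclusion bodies further if A260/A280 approaches 1. Including 1 mM EDTA during refolding limits metal-induced aggregation.

To distinguish these quickly, dialyze small samples at 0.1, 0.25, 0.5 and 2 mg/mL with the corrected ratio and fresh reductant, alongside your original mixture. Spin and compare the percentage remaining soluble. Improvement with dilution confirms concentration as the problem, while improvement at 2 mg/mL implicates ratio or reduction. A nonreducing gel will reveal disulfide-linked species.

If everything still precipitates, add the denatured mixture dropwise to cold, stirred buffer containing 0.4 M arginine, aiming for 0.1 mg/mL, then dialyze thoroughly before anion exchange. Coexpressing the subunits is the fallback.

Load the dilute, clarified refold directly onto the column to concentrate it, elute with a shallow 0 to 300 mM NaCl gradient, and polish fractions containing both subunits by gel filtration. Keep your existing pellet, because it can usually be redissolved in guanidine and DTT and refolded.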